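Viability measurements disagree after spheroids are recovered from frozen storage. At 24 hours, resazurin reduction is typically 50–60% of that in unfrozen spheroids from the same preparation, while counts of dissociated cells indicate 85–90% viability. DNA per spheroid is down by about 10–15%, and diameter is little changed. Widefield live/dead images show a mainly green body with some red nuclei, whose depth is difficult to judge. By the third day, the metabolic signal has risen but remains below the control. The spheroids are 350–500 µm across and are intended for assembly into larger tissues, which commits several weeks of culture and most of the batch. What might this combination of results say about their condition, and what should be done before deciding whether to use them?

Most likely, the spheroids have lost some cells and the survivors are metabolically depressed but recovering. A 10–15% DNA loss cannot explain a halved signal, although dead cells retain DNA. One alternative is a dead core, which these assays could miss: dissociation loses fragile cells, widefield imaging favours the surface, and diameter changes little. Another is a dead surface, since the outer 10 µm holds only about 15% of the cells but forms the joints on assembly. Altered compaction could also reduce resazurin penetration.

I would hold the batch for a week and test a sample against unfrozen controls:

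1. Section about ten per group through the centre on days 1 and 3, including the largest, and stain with H&E and TUNEL. This best separates scattered death from a dead core, which controls this large may also have. Check the surface by confocal live/dead imaging.
2. Measure ATP with a lytic 3D assay, normalised to DNA, on days 1, 3 and 7. Normal ATP with low resazurin points towards dye access.
3. Fuse small groups after three days of recovery, checking fusion at 48 hours and your key tissue marker at a week, especially at the joints.

Proceed if cores, surfaces and fusion resemble controls, DNA is stable and ATP per DNA reaches roughly 80% of control, a reasonable working threshold. If only large spheroids fail, use the smaller ones. In cartilage spheroids, thawing straight into serum-free medium can kill the surface, possibly through the abrupt protein drop, leaving lasting matrix-poor seams. If that fits, thaw another vial, wash in 90% serum, then give five minutes each in 50% and 10% before going serum-free, and recheck. If damage is widespread, assemble fresh spheroids, and next time freeze at 200–300 µm or bank cells and aggregate after thawing.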